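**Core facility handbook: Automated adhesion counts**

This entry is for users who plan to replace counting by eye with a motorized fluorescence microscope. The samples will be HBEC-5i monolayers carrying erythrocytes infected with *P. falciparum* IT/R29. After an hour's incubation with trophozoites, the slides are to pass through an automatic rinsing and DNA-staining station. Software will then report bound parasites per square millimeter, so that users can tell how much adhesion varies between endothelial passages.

IT/R29 is a rosetting line, and its trophozoites barely exceed background on HBEC-5i after an hour, however you count them. Starting with rings and leaving them overnight raises binding about eightfold.

1. **Use unpurified rings.** Removing rosettes from mature cultures seems a poor substitute. Anecdotally, magnetically purified cells stick to each other, and broken rosettes re-form.
2. **Prepare them in endothelial medium.** Use 5% parasitemia and 1% hematocrit in supplemented DMEM-F12 with 10% fetal bovine serum, which sustains the monolayer.
3. **Coculture overnight without movement.** Put 500 µl per well on monolayers over 70% confluent in eight-well chamber slides, at 37°C in 5% CO₂. The parasites then mature on the endothelium.
4. **Bypass the rinsing station.** Detach the chambers and invert the slide on tube lids in a 90-mm dish with 10 ml of warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Loose cells fall away. That this spares bound cells rests on bench experience only.
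5. **Image ten fields per well.** Binding is concentrated on scattered endothelial cells, so a single field can mislead.
6. **Validate locally, because labs get differing results.** Run one-hour trophozoites beside overnight rings, matching medium and gravity wash, with no agitation. Include a nonbinder, which should clear, and a binder. A strong binder can survive a wash too rough for IT/R29.

Why should younger parasites end up binding better? Most likely, rings reach the monolayer before rosettes form, whereas mature cells arrive surrounded by erythrocytes that block contact. Gentler washing, longer undisturbed contact and medium lacking human serum remain possible explanations too.

If the positive control binds but neither start does, investigate wash losses first. If the starts are similar and above background, use the hour under the matched conditions. If rings clearly win, build the imaging schedule around overnight coculture.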